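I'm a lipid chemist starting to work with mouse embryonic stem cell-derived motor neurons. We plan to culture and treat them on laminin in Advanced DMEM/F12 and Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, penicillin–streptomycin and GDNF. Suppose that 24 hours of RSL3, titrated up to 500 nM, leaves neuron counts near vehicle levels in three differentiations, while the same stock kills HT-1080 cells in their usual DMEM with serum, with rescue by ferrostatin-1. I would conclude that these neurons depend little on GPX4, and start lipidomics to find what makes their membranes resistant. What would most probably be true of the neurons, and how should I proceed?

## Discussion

What does the HT-1080 result establish? It shows that the stock is active and causes ferroptosis in DMEM with serum. But the cells and the medium both differ in this comparison. Three differentiations make a batch accident unlikely, yet all three share that medium.

Was the exposure too mild? I doubt it. A day at 500 nM is usually ample for sensitive cells. Could the counts include dead neurons? Some, perhaps, but widespread ferroptosis should visibly wreck the culture.

Is the medium really free of protection, then? No. Antioxidant-free B27 removes only one source. Advanced DMEM/F12 brings ascorbate phosphate, glutathione, selenite and lipid-rich albumin. Selenite supports GPX4 synthesis. Albumin can bind hydrophobic drugs and deliver fatty acids that change membrane oxidizability. Mercaptoethanol increases cysteine supply.

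Would extra cysteine matter once GPX4 is inhibited? It could. It feeds persulfides that trap radicals without GPX4. Free thiol might also consume some RSL3, which is a chloroacetamide, though labs report mixed results on whether mercaptoethanol protects against this drug. I can't tell which ingredient would dominate, but together they could shift the dose response a long way.

Is intrinsic independence more plausible? I think less so. Motor neurons in mice need GPX4 to survive. Immature cultured neurons could differ, but survival under one inhibitor in this medium doesn't show that. Lipidomics now might mostly describe what they were fed.

My expectation is that these neurons do depend on GPX4 and that the medium masks it. I consider that likely, though unproven. I would differentiate as usual, then repeat the titration in plain DMEM/F12 and Neurobasal without mercaptoethanol, keeping the other supplements. Include ferrostatin-1 with both vehicle and RSL3, so ferroptosis can be told apart from other stress. Run HT-1080 cells in both neuronal media to test for masking directly. Hold the lipidomics unless the neurons still resist in a medium where HT-1080 cells die.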